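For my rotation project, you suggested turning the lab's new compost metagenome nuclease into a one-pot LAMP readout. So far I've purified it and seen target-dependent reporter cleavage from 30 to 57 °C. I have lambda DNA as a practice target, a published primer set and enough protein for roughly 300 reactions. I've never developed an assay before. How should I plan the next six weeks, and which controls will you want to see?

Treat 57 °C as a ceiling and search downward. LAMP prefers 60 to 65 °C, but each activated nuclease cuts many reporters, so preserving its activity can matter more than amplicon yield. Your optimum may be 50 °C or lower. Allow an hour initially.

- In week 1, check LAMP alone with dye at 63 °C. Order three guides within the amplicon, avoiding primer sites and respecting any PAM.
- In week 2, screen guides on heat-inactivated product in LAMP buffer, then test whether adding primers or polymerase inhibits cleavage (40 reactions).
- In week 3, combine the reactions at 42, 45, 48, 51, 54 and 57 °C with about 1,000 copies. Judge by reporter signal above blanks, since gels and dyes favour hotter reactions. At promising temperatures, check survival by preheating loaded nuclease for 0, 15, 30 and 60 minutes (50).
- In week 4, vary magnesium and nuclease concentration around 100 nM, and reduce primers or polymerase if inhibitory. Choose the temperature that reliably detects the least template (60).
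- In weeks 5 and 6, run template dilutions on three days, then 20 replicates near the detection limit (100).

That leaves 50 for repeats. I'll want no-template and known-positive controls in every run, plus no-guide, no-nuclease, no-polymerase and unrelated-DNA controls when you first combine the reactions. Recheck specificity at your final temperature, since cooler LAMP may misprime. Include DNase-digested reporter to define maximum signal.

If the nuclease still dies early or suppresses amplification, keep it in the cap with the lid heater off, then cool and spin it down after LAMP. That still makes a good rotation result.

Freeze single-use protein aliquots now, and never open amplified tubes where you set up reactions.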